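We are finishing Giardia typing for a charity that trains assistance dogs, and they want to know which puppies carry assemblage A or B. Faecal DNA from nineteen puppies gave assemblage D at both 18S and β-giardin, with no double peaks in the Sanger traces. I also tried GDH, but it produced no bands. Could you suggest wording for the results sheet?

Write "Assemblage D present; zoonotic status undetermined." Your two successful assays often miss B when another assemblage accompanies it, and an unamplified template leaves no double peaks. GDH might have exposed it, but a failed reaction excludes nothing.

Retry GDH on fresh extracts, or add assemblage-specific PCRs. Since preferences vary with primers, confirm that your assays find A and B mixed into D DNA. Change a puppy's entry to "yes" if any locus reliably shows either. Change it to "none detected" only once tests covering both have worked on its sample.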